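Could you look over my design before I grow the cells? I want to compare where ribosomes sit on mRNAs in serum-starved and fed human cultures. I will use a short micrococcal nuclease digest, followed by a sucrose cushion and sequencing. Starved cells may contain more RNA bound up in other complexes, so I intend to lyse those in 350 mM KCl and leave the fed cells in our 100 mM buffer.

The usual instinct is to raise salt to wash off non-translating material, but salt also changes what a digest leaves behind. In mildly digested, cushion-purified U2OS samples, the 3′UTR read share is higher at 350 mM than at 100 mM, reaching around a fifth, and it drops with heavier digestion. Your buffers could create an apparent starvation response.

Above all, give starved and fed cells identical salt, detergent, nuclease dose and digestion time.

To choose those conditions, run a pilot, since this effect is not consistent between laboratories. Split one culture before lysis. Digest a 100 mM portion and a 350 mM portion with 100 U for 40 minutes, and another 350 mM portion with 600 U for 2.5 hours. Work at room temperature in under 1 ml, pellet identically and sequence each in duplicate.

A fall in 3′UTR share that exceeds the duplicate difference tells you which variable controls it. If all three match, try another dose range. If they still match, use your 100 mM protocol for both groups.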